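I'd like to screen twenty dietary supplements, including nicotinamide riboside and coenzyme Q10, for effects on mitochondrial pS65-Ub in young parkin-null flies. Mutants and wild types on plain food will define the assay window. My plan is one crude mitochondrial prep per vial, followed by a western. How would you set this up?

Change the extraction, or you'll have almost no window. Untreated nulls accumulate abundant pS65-Ub, but crude fractions show little rise over wild type. My own hunch is that the damaged mitochondria get discarded.

Bead-beat 5–20 whole flies in 180 µL of cold RIPA with protease and phosphatase inhibitors. Ice for 10 minutes, clear at 21,000 × g for 5 minutes and again for 10, and blot 30 µg. Consider fractions only if they retain the plain-food genotype difference beside lysates on the same blot. Run your twenty supplements on whole lysate.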